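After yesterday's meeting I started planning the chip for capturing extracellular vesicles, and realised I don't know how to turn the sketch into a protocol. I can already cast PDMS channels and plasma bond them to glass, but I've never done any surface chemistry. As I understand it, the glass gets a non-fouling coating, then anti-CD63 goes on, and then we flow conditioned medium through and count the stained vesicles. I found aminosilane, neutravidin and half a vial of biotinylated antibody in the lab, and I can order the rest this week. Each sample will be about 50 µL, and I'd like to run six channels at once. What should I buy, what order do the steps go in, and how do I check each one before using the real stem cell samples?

I'd bond first, then coat inside the channels, since plasma destroys coatings. The easiest route skips your aminosilane: buy PLL-g-PEG, its biotinylated version, BSA, fluorescent biotin, a fluorescent secondary antibody, labelled anti-CD81, a biotinylated isotype control and reference vesicles.

Work in this order, rinsing between steps and using spare channels for checks:

- Straight after bonding, add 0.1 mg/mL PLL-g-PEG (about 10% biotinylated) in 10 mM HEPES for 30 to 60 minutes. Labelled antibody should barely stick compared with bare glass.
- Add 0.1 mg/mL neutravidin for 15 minutes. Fluorescent biotin should give an even signal.
- Add 10 µg/mL biotinylated anti-CD63 in 1% BSA for 30 minutes, and check with the secondary. Six channels need only 1 to 2 µg, but confirm your vial's target and species.
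- Load reference vesicles for an hour, stain with anti-CD81 at about 2 µg/mL for 30 minutes, rinse and image. Counts should fall in proportion to dilution.

For real runs, use four channels for samples, one for isotype capture and one for unconditioned medium. Clear samples at 2,000 g, then flow at about 1 µL/min. Never let channels dry, and spin the staining antibody hard, because aggregates look like vesicles.

If background stays high, switch to covalent coating with fresh aminosilane followed by NHS-PEG and biotin-PEG-NHS. Choose a biotin PEG longer than the plain one, say 5 kDa among 3 kDa, since a dense layer of equal-length chains can hide sparse biotins from neutravidin.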